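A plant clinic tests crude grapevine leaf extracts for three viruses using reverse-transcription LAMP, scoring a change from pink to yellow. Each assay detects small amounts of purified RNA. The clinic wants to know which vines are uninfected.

Start from what produces the signal. Nucleotide incorporation releases protons, so the pH drop is roughly the acid released divided by the mixture's buffering capacity. Yellow requires a minimum drop, and therefore a minimum yield. Sap can add buffering and slow amplification, while yield also depends on the primers. Hence one assay can amplify invisibly in sap despite working on pure RNA.

It follows that each target needs its own check. Spike healthy leaf material with replicate tenfold dilutions, extract, and compare colour, gels of those reactions, and RT-qPCR. Confirm pink results by RT-qPCR for any target that lags or remains unchecked.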